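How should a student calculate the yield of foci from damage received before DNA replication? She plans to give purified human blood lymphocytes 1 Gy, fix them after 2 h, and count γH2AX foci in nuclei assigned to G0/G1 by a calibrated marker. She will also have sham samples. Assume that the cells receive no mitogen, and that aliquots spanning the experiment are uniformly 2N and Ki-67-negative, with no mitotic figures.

Begin with the two ways a nucleus can enter the scored group. It was either in G0/G1 during exposure, or it was born afterward from an irradiated parent. Let f be the fraction born afterward, B their mean focus count, and A the mean for cells already in G0/G1. The observed mean is then

M = (1 − f)A + fB.

A phase marker supplies M but cannot supply f. This matters in proliferating human fibroblasts, where cells can divide after irradiation and display RAD51 foci in G1. Blocking mitosis in a parallel culture forces f to zero.

The student's lymphocytes are unstimulated and verified as nondividing, with no G2 or mitotic cells to act as parents. Thus f is already zero, M equals A, and no block is required.

Only background remains to be removed. For each donor, she should divide total foci by the number of scored nuclei, including those with none, to obtain M. The same calculation on the sham sample gives S. She should average M − S across donors and report it as the induced G0/G1 yield at 2 h.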